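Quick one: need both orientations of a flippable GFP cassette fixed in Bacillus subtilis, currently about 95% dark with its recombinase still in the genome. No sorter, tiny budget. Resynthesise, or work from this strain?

Work from this strain, since deleting the recombinase freezes each cell's orientation and 5% bright is plenty.

Transform with a resistance marker flanked by about 1 kb of homology on each side of the recombinase gene. Plate for a few hundred transformants and view them on a blue-light transilluminator through an orange filter, or check patches by microscope if the signal is weak. You'd expect roughly one in twenty to be bright. If none are, repeat from the brightest parental colony.

Restreak two or three of each type twice, confirm the deletion, and sequence the cassette, because dark could also mean broken GFP. Check by PCR that the opposite orientation stays absent after passaging. I'd only resynthesise if cloning the bright orientation directly also failed.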